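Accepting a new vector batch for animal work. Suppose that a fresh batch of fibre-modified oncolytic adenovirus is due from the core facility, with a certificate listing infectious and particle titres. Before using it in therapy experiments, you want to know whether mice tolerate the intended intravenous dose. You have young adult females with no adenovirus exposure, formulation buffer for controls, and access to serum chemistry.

1. Set humane endpoints and start with a small cohort of the intended strain. Late liver injury is inconsistent from lab to lab, so establish the pattern for your vector and dose.
2. Record the dose in both particles and infectious units. Batches matched for infectivity can deliver different amounts of capsid.
3. Watch the mice 10–30 minutes after injection, when transient lethargy, prostration and bluish extremities can appear. Continue monitoring through 72 hours, since illness can also come later.
4. Bleed treated and buffer groups at about 12 hours. Δ24 Ad5-RGD, Ad5/3 and Ad5/35 raise enzymes at this time in unexposed BALB/c females, and a final bleed alone can miss the whole episode. Take this sample in other strains too.
5. Bleed every group again at 48–72 hours. Certain other vectors injure the liver at this stage, through viral gene expression in C57BL/6 mice, and sometimes badly enough to require euthanasia in NSG mice.
6. Compare each sample with buffer controls from the same time. ALT, AST and LDH make a serviceable panel, whereas ALT alone may hide early differences.
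7. If you need to assess Kupffer cell loss, consider liver flow cytometry on extra mice at 12 hours. Capsid killing of these macrophages is a likely contributor to the early rise, but ALT can climb with almost no killing, and normal LDH does not rule killing out.
8. Decide from both bleeds. If late values are raised, add histology and closer monitoring, or reduce the dose. If only early values are raised, record a transient injury and compare batches at 12 hours, retaining the late safety sample. If neither is raised and the mice stay well, accept the batch for that dose and strain.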